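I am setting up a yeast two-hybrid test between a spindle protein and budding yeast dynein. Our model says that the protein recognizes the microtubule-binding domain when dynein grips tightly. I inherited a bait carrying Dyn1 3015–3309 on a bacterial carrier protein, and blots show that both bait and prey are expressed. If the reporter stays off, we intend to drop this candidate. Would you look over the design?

Change the bait before you let a blank plate decide. The domain's conformation follows the alignment, or register, of its stalk helices, which four residues can switch. Fused to seryl-tRNA synthetase (SRS), 3015–3309 behaves as the weak 89:82 register, even when labeled 85:82, and a two-hybrid test can miss a real partner.

Build the new bait from 23 residues of SRS's outgoing helix, Dyn1 3097–3220, and 29 residues of the return helix, set into the SRS scaffold without flexible linkers. Test the old bait alongside it, plus a kinesin motor domain on SRS to reveal scaffold binding.

The graft's conformation is inferred from affinity, so purify it and titrate with excess polymerized tubulin, T. Fit fraction bound = Bmax × T/(Kd + T), looking for a Kd around 1 µM.

This bait cannot detect stalk contacts. For those, use SRS-fused 3019–3309 cross-linked through K3077C/A3250C. Do that in vitro without reductant, since you cannot rely on the disulfide forming in the nucleus. Verify any state preference with the whole motor domain, comparing no nucleotide against ATP plus vanadate.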